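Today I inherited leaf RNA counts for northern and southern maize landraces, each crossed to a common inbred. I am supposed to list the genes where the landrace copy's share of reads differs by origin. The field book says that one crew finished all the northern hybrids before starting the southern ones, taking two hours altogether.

A quick list would credit ancestry with changes that timing could explain. Alleles can respond unequally to light and warmth, so their ratio may drift at more genes than truly differ by origin. I will plot origin against order, but with no overlap, regression cannot reliably separate them, and flat trends within groups prove nothing. I must report these differences as confounded and request an interleaved collection from paired, randomised plots. Then I can fit log2(landrace/inbred) = origin + block + cubic order with precision weights, reporting order effects alongside origin effects.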